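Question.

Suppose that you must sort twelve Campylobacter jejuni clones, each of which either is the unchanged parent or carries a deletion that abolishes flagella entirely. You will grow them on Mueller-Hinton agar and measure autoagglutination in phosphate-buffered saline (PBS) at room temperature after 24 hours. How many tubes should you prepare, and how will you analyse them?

Model answer. Replication helps only if the readout separates the classes, and settling is an indirect measure. Such measures can stay at maximum while the underlying activity falls. Platelets, for instance, keep their shape despite pulling much less, probably because shape needs little motor activity. Likewise, partly flagellated C. jejuni can look normal in PBS, yet show a defect in broth containing Tween-20.

That concealment requires some remaining function. These deletion clones have no flagella, and PBS is generally adequate for complete loss.

I would prepare 42 PBS tubes at OD600 1.0, covering the twelve clones, the parent and a known aflagellate control in triplicate. For each, I would calculate 100 × (initial OD − final OD) / initial OD from the top layer, then assign each clone to the control it matches.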